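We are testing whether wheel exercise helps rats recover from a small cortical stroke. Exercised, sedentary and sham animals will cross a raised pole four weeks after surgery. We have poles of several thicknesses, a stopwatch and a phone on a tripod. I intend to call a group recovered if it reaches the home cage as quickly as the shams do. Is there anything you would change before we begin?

I would make recovery depend on how they get there. A rat that learns to shuffle along hugging the pole might match sham times while remaining unable to walk it.

Use shams to choose four poles ranging from easy to hard, as the deficit could show only midway through the range or at its thin end. Train for two days and film three attempts per pole from the side, thickest first.

With treatment concealed, call each attempt a walk, a crawl or a failure. Walking requires paws on top and no belly contact. Dragging or hugging is crawling, while falls, jumps and rescues are failures. Your main outcome is the fraction of all attempts that each rat walks, compared between groups pole by pole. Present times and hindlimb slips by style beside it, and check whether weakness or weight accounts for crawling.

This concern rests on one mouse line, and other labs' findings are mixed. See whether it applies to your rats by comparing crawl and walk times on a single pole.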